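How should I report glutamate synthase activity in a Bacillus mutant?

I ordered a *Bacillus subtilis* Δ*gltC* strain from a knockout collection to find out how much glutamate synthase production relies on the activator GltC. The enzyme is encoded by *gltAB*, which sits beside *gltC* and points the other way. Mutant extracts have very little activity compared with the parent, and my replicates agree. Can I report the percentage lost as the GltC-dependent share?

Best answer: First find out which DNA your strain lost. Get the collection's construction primers and locate their homology regions in the parent genome. Everything between them was replaced. Compare that stretch with the current annotation on both strands, looking for the promoter, regulator binding sites, ribosome binding site and coding sequence of *gltA*. Losing any of these could lower activity in every replicate, whatever GltC does. If you find an overlap, report a combined disruption. Then make a smaller deletion within *gltC*, spare the intergenic DNA, sequence the junctions and measure again.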